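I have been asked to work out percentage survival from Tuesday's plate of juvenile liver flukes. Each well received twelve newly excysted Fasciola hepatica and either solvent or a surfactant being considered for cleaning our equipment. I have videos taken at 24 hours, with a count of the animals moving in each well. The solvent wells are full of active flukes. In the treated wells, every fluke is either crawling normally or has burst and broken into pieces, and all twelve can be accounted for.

Can I treat the ones that stopped moving as dead? That goes wrong when flukes are still but whole, since a paralysed juvenile can stay alive for days, and I would then need a live/dead stain before quoting survival. Here, though, every fluke that stopped has fallen apart, which establishes death regardless of movement. There are no intact, motionless animals to wonder about. I will calculate survival as 100 × crawling flukes / 12 for each well and report it beside the solvent controls, noting that the dead had disintegrated.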